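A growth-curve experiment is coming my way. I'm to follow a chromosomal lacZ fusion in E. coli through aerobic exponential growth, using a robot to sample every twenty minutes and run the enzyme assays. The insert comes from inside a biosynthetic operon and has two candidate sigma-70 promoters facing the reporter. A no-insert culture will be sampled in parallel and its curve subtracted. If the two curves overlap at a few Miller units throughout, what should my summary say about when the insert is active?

Writing "never active" could dismiss a promoter that is working the whole time. With this sort of reporter, the no-insert level can be roughly twofold above the insert's own background. Subtracting it can flatten real expression to zero, and frequent automated sampling would only repeat the error more precisely.

I need a baseline curve from the insert itself. That means an A-to-T change at position −11 of each candidate −10 element, giving two single mutants and a double, all with the original length and junctions. They'll go on the robot with the intact and no-insert strains, in the same host, as three or more independent cultures each.

At every time point I'll plot intact minus double mutant, with an error bar equal to the square root of their summed squared standard errors. A reproducible positive difference means activity, and the singles will help locate it. If the curves coincide, I'll report nothing detected from these elements and look for start sites directly.

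With only the two original curves, my summary will say that activity is unresolved and request the three mutant strains.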